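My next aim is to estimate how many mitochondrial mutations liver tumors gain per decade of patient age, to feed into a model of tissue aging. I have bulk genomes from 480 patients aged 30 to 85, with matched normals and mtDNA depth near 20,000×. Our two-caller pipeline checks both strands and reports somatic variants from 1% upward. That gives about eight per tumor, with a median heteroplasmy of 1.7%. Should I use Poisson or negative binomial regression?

Which calls you count is likely to matter far more than which regression you use. Eight per tumor, mostly near the cutoff, could be a severalfold overcount, which would distort your age curve. Even at 20,000×, systematic errors remain. They can be shared by callers, present on both strands, and above threshold in the tumor alone. I would work in this order.

1. Assemble a trusted set. Require both callers, heteroplasmy over 5% in the tumor and under 1% in the normal, and two or more supporting reads on each strand. Mask positions 513–525 and 3105–3109.

2. Display its spectrum by strand and trinucleotide context. You should mostly see C>T on the heavy strand and T>C on the light. Treat the control region separately, because the bias flips there.

3. Make matching plots for 1–2%, 2–3% and 3–5%. The warning signs are reduced strand asymmetry and more transversions, above all T>G. Finding no oxidative C>A excess does not clear a bin.

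4. Gauge the contamination with (p − r)/(1 − r), where p and r are the suspect substitution's shares of the bin and the trusted set. This is a rough minimum, and it assumes the real spectrum does not vary with heteroplasmy.

5. Stay at 5% unless each bin you would add looks like the trusted set. Check your burden and recurrent positions against independent liver cohorts if you can.

6. Now regress the counts on age, using negative binomial regression if they are overdispersed.

Describe the result as the gain per decade in mutations above your threshold. It omits real low-level mutations, so it is not a total mutation rate. Leave abnormal bins unresolved and do not extrapolate from them. If your model needs that range, validate a subset using independent, error-corrected libraries. Support for the 5% default is limited, and your own plots may justify 1%.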